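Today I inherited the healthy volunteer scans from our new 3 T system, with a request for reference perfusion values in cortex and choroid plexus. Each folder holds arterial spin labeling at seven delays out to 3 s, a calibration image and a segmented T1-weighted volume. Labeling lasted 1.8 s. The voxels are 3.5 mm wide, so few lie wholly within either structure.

Labeled water passes into cerebrospinal fluid (CSF), where a T1 of around 4.3 s keeps it visible. If I unmix only gray and white matter, my reference values could run about a tenth high in cortex and nearly a third high in plexus. So I need three columns at every delay.

I will align the fraction maps to the perfusion data, making sure the plexus counts as gray. Then I will fit a Buxton model with an arterial component and subtract that component. In each 5×5 kernel, I will compute m = (PᵀP)⁻¹PᵀΔM, where P holds the gray, white and CSF fractions and ΔM holds the difference signals, using a pseudoinverse if a compartment is missing. Fitting the gray coefficient across delays gives flow.

Could the CSF coefficient supply an exchange reference too? No, because arteries running through the fluid still contribute after subtraction. That would take a long-echo acquisition.

My expected percentages are provisional, and only simulations support the accuracy claim. I will also map the change from dropping CSF, which should follow sulci and ventricles.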